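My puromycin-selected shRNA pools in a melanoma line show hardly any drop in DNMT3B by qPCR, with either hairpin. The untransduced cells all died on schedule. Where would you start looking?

I'd start with the qPCR, because it's the quickest thing to check and two hairpins have failed together. DNMT3B is often weakly expressed, so look at the raw Cts. If controls are above about 30, or close to the no-RT wells, you may be measuring background. Use DNase-treated RNA and intron-spanning primers in exons shared by the main isoforms, check for a single product, and include a positive control such as NCCIT or human pluripotent cell RNA. If expression really is negligible, choose another line.

Next I'd suspect the hairpins. Puromycin survival only shows that the resistance gene is working, and two weak hairpins isn't unusual. Sequence the plasmids and map both targets against the isoforms your primers detect, as DNMT3B is heavily spliced. If the vector is inducible, check the doxycycline, typically 1 µg/ml for three to five days.

The pools may also have drifted, through silencing or outgrowth of cells with poor knockdown. Transduce afresh and compare RNA at day four or five with RNA at two weeks. Early knockdown that fades calls for an inducible vector or early assays.

Alongside that, transfect a DNMT3B siRNA pool at 10 to 20 nM and measure at 48 hours. A clear drop validates the assay and points to the shRNAs, in which case I'd try three or four new hairpins or CRISPRi.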